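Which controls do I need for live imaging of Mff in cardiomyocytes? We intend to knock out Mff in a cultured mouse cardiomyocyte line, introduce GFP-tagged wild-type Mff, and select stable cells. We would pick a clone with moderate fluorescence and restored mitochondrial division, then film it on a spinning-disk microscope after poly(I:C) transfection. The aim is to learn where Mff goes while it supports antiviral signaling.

Before filming, show that your tagged construct restores early IFN-β induction. Fluorescence and mitochondrial division cannot tell you that.

In knockout mouse embryonic fibroblasts, stable wild-type Mff can be expressed yet fail to restore antiviral cytokines. It becomes heavily phosphorylated at the AMPK site S146 (isoform 8 numbering), which blocks that function. Fission is a separate matter: stable S146D drives it without rescuing cytokines, whereas S146A rescues with no obvious fission. Whether cardiomyocytes or GFP fusions share the problem has not been established, so test your cells as follows.

1. Plate the candidate clone, empty-vector knockout cells and parental cells, including unstimulated wells of each.
2. Transfect 1 µg/mL low-molecular-weight poly(I:C) and collect RNA at 8 h. In fibroblasts the wild-type response subsides afterward, so a 24 h harvest can conceal a defect.
3. Calculate IFN-β mRNA induction over each line's unstimulated wells. Confirm that the knockout falls below the parent, since you need a deficit to judge rescue.
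4. Keep the clone if its induction rises clearly above the knockout's, toward the parent's.
5. If it fails, blot for phosphorylated and total Mff. Wild-type cells given 2 mM AICAR or 20 µM compound C for 2 h provide high and low references, respectively. The blot only helps explain failure, because partly phosphorylated Mff still works and there is no set threshold.
6. Replace a failed clone with transient, unselected wild-type Mff, keeping total DNA at 1.25 µg per well of a six-well plate with empty vector, and retest.

If your imaging requires stable cells, the other option that works in fibroblasts is S146A. Transfect 1.25 µg per well, culture for 24 to 48 h, and select for about 10 days in puromycin (2 µg/mL for fibroblasts), then retest. That mutant also blunts suppression of the response by oligomycin.

Since you want mitochondrial division too, make transient wild-type Mff your fallback, and film the preparation that passes the 8 h test.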